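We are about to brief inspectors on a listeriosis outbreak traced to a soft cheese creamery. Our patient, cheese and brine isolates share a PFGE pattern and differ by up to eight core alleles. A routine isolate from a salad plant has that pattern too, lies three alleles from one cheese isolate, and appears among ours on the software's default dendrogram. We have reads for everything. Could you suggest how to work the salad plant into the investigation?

First establish whether it belongs. Unconnected plants can harbor one lineage, so three alleles can separate strangers while eight separate true members. Your default dendrogram may be UPGMA, which assumes equal rates and can absorb such strangers.

Rebuild it by neighbor joining from assembly-based or combined calls, rooted on the same sequence type with another pattern. See whether the salad isolate falls inside the creamery and patient clade. Include known unrelated matches as controls, since this approach is lightly tested. Confirm with whole-genome SNPs and check supplier records before implicating the plant.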